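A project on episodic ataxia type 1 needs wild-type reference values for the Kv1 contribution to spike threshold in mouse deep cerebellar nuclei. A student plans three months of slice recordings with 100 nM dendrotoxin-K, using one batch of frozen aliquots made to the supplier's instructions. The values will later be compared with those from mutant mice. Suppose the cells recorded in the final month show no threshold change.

**Do those cells establish that Kv1 channels contribute nothing?**

No. Even properly prepared frozen dendrotoxin appears to weaken over weeks in such work. Normal shifts average just 1.5 to 4 mV or so, making diminished responses easy to miss.

**How should the reference data be collected?**

Schedule recordings within about four weeks of dissolving each batch, a practical limit rather than a measured lifetime. Compare averaged spikes before and during toxin at matched interspike voltage.

**What should happen to the late nulls?**

Withhold them from the reference until a positive control or fresh-toxin repeat supports them.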